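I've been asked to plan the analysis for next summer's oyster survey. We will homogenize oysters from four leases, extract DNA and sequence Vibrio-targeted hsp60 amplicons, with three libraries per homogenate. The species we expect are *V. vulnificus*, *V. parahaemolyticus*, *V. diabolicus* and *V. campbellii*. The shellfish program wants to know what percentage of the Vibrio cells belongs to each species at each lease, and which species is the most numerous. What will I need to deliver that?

Above all, I need to know how reads relate to cells in our hands. In cultured mixtures, this assay gives *V. vulnificus* a little over a fifth of the reads when it is a tenth of the cells, and it does the same for *V. cholerae*. *V. parahaemolyticus* runs modestly high and *V. diabolicus* severalfold low, so the species with the most reads can be a minor one. That pattern is known for one protocol. Whether it holds in oyster tissue, or when *V. vulnificus* is rare, is unsettled.

Could I just halve the *V. vulnificus* reads? No. Its second hsp60 copy may play a part, but the cause hasn't been established, and the inflation shrinks as the species becomes more common. Three matching libraries won't tell me anything about it either, since they would all share the bias.

So this is my order of work.

1. I'll request replicated mixtures of counted cells of our four species, some even and some uneven, and have them extracted and amplified exactly as the oysters are.
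2. I'll trim genome-derived references to the amplicon, keeping both hsp60 copies where there are two. I'll drop reads below 90% identity to a Vibrio reference and sum the copies within each species.
3. I'll compare each mixture's read shares with its cell shares.
4. If the gaps could change our answer, I'll try a correction. A species' efficiency is its read share divided by its cell share in the even mixture. I'll divide sample read shares by these efficiencies and rescale to a total of one, trying a range of values for species I haven't calibrated.
5. Because this assumes constant relative efficiencies, I'll check that it recovers the uneven mixtures.

Even passing that check won't prove accuracy in oysters, so any corrected figures will go out as provisional estimates beside the read shares. If the check fails, the program gets read shares alone, with *V. vulnificus* and any *V. cholerae* marked as possible overestimates.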